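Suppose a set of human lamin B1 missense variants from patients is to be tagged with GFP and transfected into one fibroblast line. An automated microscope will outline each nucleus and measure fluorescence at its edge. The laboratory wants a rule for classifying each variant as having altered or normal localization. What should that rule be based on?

Rim signal reflects both the variant and targeting by the CaaX farnesylation motif. For one fly lamin mutant in human cells, that motif offsets much of a nuclear accumulation defect. A rim therefore cannot guarantee normality, although whether lamin B1 behaves this way needs testing.

Measure the cytoplasm too, and calculate D, the variant's cytoplasmic fraction minus wild type's, at similar expression. Obtain D once with CaaX working in both proteins and once with it disabled in both. A much larger second value indicates masking. Classify a variant as having no detected localization effect only if both values are indistinguishable from zero and its rims match the controls.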